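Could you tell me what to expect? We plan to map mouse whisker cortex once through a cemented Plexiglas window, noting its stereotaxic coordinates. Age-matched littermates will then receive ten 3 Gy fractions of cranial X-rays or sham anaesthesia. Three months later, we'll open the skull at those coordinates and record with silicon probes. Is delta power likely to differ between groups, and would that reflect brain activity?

Your treatment strikes a piece of measuring equipment, which can make an altered instrument pass for altered biology. In yeast, for example, the chemical DTT stimulates membrane recycling but probably hinders the protein cleavage used to score it.

That trouble requires the affected component to contribute to the reading. Your X-ray course may well degrade the windows, and anyone imaging through them afterwards could mistake poor optics for weak activity. They would need to irradiate before implanting and use a separate unirradiated cohort.

Your only images, however, precede the first fraction, and your endpoint is a voltage recorded inside the cortex. Window clarity can affect neither. Lower delta power is plausible after this dose, though I wouldn't promise it or predict its size. Keep your schedule, compare 0.5–4 Hz power between groups, and read a reliable difference as physiological.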